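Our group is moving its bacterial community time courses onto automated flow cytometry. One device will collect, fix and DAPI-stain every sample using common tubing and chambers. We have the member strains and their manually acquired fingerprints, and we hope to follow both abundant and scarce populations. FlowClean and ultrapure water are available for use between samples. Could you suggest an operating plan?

Build the plan around a hundredfold dilution of the cleaner. Although it is sold ready to use, undiluted FlowClean offers little more cell removal than water. Both that strength and a tenfold dilution can change fingerprints despite two rinses, probably by leaving active residue.

1. Combine one part FlowClean with 99 parts ultrapure water.
2. Wash the complete sample route, cytometer connection included, after every measurement. Follow with two ultrapure water rinses.
3. Put about ten pairs of working-density culture and water through the staining workflow for each strain. Express each blank's cell concentration as a percentage of the culture before it.
4. Overlay DAPI versus forward-scatter plots with manual and water-only controls. Adopt the weakest wash giving near-minimal carryover with no shift beyond replicate variation. This matters because the dilution has been validated only narrowly.

Plan on about 1–4% carryover, as 0.1% is beyond this wash. That limits your work on scarce populations: anything present at a few percent of its concentration in the previous sample may simply be left over.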